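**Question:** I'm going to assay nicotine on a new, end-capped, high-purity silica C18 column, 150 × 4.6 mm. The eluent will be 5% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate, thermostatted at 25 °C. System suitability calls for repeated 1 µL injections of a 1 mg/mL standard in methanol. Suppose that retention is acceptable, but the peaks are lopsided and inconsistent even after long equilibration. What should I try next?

**Best answer:** Everyone blames silanols when a base misbehaves, but they are unlikely culprits on new, end-capped, high-purity silica in acid.

Look instead at how little counterion is supporting the separation, and how unlike the eluent your sample is. The customary limits on injection volume can be far too generous for that combination. A plug of strong solvent with no counterion might unsettle the equilibrium that holds the analyte, though the true explanation is not known.

Your plug is 1 µL of methanol in a void volume of roughly 1.5 mL, which most troubleshooting guides would dismiss. With only 5 mM hexafluorophosphate, it can nevertheless give nicotine a distorted peak that never quite repeats. Rule it out on size, and you may replace a good column only to see the same thing again.

Make a second standard at 1 mg/mL in mobile phase, and overlay about six 1 µL injections of each. If only the methanol set varies, the solvent is implicated. Next change volume at constant mass, for instance 0.5 µL of 2 mg/mL against 1 µL of 1 mg/mL, both in methanol. An improvement at the smaller volume would point to solvent rather than overload.

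For the working method, go to 20 mM salt in the aqueous component and dissolve samples in mobile phase wherever you can. If your procedure locks in both the salt and the methanol, inject 0.5 µL of the original standard.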